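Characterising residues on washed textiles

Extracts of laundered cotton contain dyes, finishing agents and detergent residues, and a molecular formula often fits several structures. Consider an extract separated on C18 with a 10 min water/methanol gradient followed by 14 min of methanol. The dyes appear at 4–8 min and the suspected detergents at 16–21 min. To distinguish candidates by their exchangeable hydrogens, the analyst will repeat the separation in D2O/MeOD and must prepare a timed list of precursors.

The list needs two kinds of window. Gradient peaks, such as these dyes, usually stay close to their normal times, so begin with ±0.4 min. Surfactants with a polar head and long apolar tail that elute in the hold can advance by as much as about 10 min, sharpening and crowding near the gradient's end. Copied retention times would miss them.

For every hold peak, acquire and match from two minutes before the gradient ends, here 8 min, until after its normal time. Inspect 10–13 min first, remembering that some peaks will not move.

For n hydrogens on O, N or S, raise the normal precursor m/z by (n+1) × 1.00628 for [M+D]⁺ or (n−1) × 1.00628 for [M−D]⁻, and isolate about 1 m/z. Establish each pair through accurate mass, corresponding fragments and orderly movement of homologues.

This behaviour is documented on only one column type, chiefly for anionic surfactants. Before narrowing either window, run standards that include late surfactants in both eluents and plot one retention time against the other.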